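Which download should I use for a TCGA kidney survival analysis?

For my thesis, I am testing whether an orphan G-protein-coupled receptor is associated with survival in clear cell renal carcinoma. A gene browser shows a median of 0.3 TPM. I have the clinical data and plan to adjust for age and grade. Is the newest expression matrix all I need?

Best answer: Most people would grab the newest matrix and fit once. At 0.3 TPM, however, pipelines can disagree badly, with correlations down near 0.4 and different survival conclusions. How often is poorly documented, so test your receptor.

Download Xena's STAR and legacy RSEM values, both already logged, and choose your primary beforehand. Keep patients found in both and calculate their Spearman correlation. Standardize each using (x − mean)/SD, then run your age- and grade-adjusted Cox model identically on each. Show the correlation and both per-SD hazard ratios with intervals, disclosing any disagreement.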